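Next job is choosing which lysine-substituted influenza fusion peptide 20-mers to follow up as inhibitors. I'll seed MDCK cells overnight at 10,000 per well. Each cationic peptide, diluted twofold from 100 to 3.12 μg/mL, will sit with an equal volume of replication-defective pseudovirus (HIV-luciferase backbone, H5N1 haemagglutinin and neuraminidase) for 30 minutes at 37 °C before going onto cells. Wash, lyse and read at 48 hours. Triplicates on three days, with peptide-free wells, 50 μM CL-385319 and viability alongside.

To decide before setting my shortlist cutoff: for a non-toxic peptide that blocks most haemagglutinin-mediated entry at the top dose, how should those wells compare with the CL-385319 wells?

Luciferase is made only after a particle enters a cell and its genome is reverse-transcribed and expressed. The pseudovirus cannot spread, so light at 48 hours roughly tracks successful entry. CL-385319 inhibits the low-pH rearrangement of H5 haemagglutinin needed for fusion, and at 50 μM it should remove most of the signal from a susceptible pseudovirus. A peptide that blocks most entry cuts off the same route.

Could the peptide also dim the wells by acting on the HIV backbone? Reverse transcriptase and integrase are enclosed within the particle during the 30-minute incubation and later work inside the cell, so the peptide would have to cross a membrane and then inhibit one of them. Haemagglutinin, by contrast, is exposed throughout. More decisively, if most entry is already blocked, any backbone effect could only trim the small remaining signal, leaving the comparison essentially unchanged. Low light alone won't prove an unknown peptide's mechanism, but that is a matter for the follow-up, and a true entry blocker will pass this screen either way.

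I'll subtract background and normalise to each day's peptide-free wells. The two inhibitors need not match exactly, so roughly 80% inhibition with normal viability is a reasonable starting cutoff, with the dilution series used for ranking.

The top-dose peptide wells should read about as low as the CL-385319 wells, with both at a small fraction of the peptide-free signal.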